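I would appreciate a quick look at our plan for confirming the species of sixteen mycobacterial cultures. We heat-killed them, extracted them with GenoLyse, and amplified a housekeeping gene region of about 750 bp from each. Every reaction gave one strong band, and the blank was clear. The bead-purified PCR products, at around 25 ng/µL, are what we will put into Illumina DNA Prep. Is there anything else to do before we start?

You can start as planned. Lysis chemistry matters when the genomic extract itself goes into tagmentation. In that case, GenoLyse material should be precipitated, bead-cleaned and piloted, and other reagents need separate testing because a high yield can conceal failure. Your input is purified PCR product, which is newly made double-stranded DNA that never went through the alkaline step. There is no reason to re-extract or precipitate anything. Follow the kit's amplicon guidance, check library size and concentration, and expect the usual drop in coverage at the amplicon ends.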